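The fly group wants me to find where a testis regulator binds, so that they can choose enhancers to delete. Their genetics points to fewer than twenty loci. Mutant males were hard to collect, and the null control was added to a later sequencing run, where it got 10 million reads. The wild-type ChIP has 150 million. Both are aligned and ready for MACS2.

I should call peaks on five random ChIP subsets of about 12 million reads each, using the null as control. Leaving MACS2 to scale all 150 million down is not equivalent and may find only half as many sites. That rests on little evidence, so a full-depth call will be my comparison. Next I'll check for missed sites by rerunning the subsets with `-p 0.001 --scale-to large --nomodel` and `--extsize` set to fragment length, keeping peaks that consistently pass an irreproducible discovery rate of 0.01 across pairs. If these disagree with the default subset calls, I'll try other depths.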